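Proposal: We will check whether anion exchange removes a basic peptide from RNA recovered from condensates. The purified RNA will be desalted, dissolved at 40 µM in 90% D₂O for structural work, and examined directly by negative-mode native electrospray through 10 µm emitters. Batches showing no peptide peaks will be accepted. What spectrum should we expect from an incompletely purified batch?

Review: Acceptance rests on an absent signal, measured in a medium selected for another purpose. When a sample's other ingredients hinder detection, real positives become negatives. Crude nuclear extracts, for instance, can appear to lack a DNA repair enzyme, probably because other proteins cover the DNA offered as its substrate.

The troublesome ingredient here is the solvent. I would expect a contaminated batch to show RNA with little or no peptide, and so to pass. D₂O strongly suppresses peptide anions, apparently by scattering their intensity over sodium adducts, yet hardly affects RNA. Desalting does not prevent this.

Please take a portion of RNA before it meets D₂O, add a known amount of peptide, and compare it in H₂O and 90% D₂O with concentration and emitter size matched. Suppression should show as a loss mainly in negative mode. Emitters near 1 µm or ammonium acetate can restore some signal, but base acceptance on H₂O aliquots examined in both polarities.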